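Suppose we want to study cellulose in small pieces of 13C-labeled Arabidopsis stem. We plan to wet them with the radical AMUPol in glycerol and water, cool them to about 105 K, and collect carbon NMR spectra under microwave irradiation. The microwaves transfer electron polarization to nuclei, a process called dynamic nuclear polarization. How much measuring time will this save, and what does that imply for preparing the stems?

Start with how a peak arises. In cross-polarization, carbons receive their polarization from nearby protons. A peak's intensity is therefore I = kNP, where N counts the contributing carbons, P is the local proton polarization, and k collects the instrument and transfer factors.

For one sample under identical conditions, k and N cancel when we divide the intensity with microwaves by that without:

ε = I(on)/I(off) = P(on)/P(off).

Signal-to-noise grows as the square root of time, so turning on the microwaves shortens the experiment by about ε². A ratio of thirty saves about 900-fold, and a ratio of one saves nothing.

Because P is local, an enhanced solvent peak does not prove that the stem is enhanced. We must use a peak belonging only to the tissue, such as the cellulose signal near 105 ppm, which is clear of glycerol.

Nothing in the formula guarantees that wetting raises P. In previously frozen, dialyzed Aspergillus fumigatus mycelium, ε stays near one even with longer mixing, yet reaches about thirty after grinding in radical solution. Grinding probably carries radical into the wall, although it might instead help the sample freeze as a uniform glass. Those values cannot be assumed for stems, but similar behavior would erase the entire saving. The procedure follows.

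1. Measure ε on a simply mixed portion, and keep that preparation if the gain is sufficient.
2. Otherwise, grind a matched portion in radical solution, starting with 10–15 minutes, and remeasure.
3. If ε remains low, test the radical stock and microwaves on a standard, and correct any fault.
4. If the standard works, check radical survival in the sample by electron paramagnetic resonance. If it survives, first try more grinding. If it is disappearing, first try washing new tissue and grinding it cold.
5. Where native structure matters, compare conventional spectra before and after grinding for altered peak positions or widths.

Then run the long experiment on the least disrupted stems that give enough cellulose signal.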